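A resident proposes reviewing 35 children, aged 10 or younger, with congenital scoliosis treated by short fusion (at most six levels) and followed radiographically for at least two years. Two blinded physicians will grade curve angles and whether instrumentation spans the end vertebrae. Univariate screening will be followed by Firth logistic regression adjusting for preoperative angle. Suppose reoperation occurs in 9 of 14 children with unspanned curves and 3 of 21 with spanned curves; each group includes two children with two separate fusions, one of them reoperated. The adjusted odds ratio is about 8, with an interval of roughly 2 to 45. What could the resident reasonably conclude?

I get reoperation rates of 64% and 14%, a crude odds ratio of 10.8, so an adjusted, shrunken estimate near 8 is coherent. Twelve events are few, but Firth regression with two predictors is reasonable.

I wonder whether the children with two fusions distort things, since they have two chances to fail. They are similarly represented, though, and removing them leaves 8 of 12 against 2 of 19, which strengthens the association. They do not explain it.

I also consider why surgeons left some curves unspanned. Those children might be younger, have more complex anomalies or have been followed longer, none of which adjustment for angle resolves. Such differences could inflate the estimate, but explaining a 4.5-fold risk entirely would require a factor strongly tied to both coverage and reoperation. Nothing given points to one that large.

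I think the resident can reasonably conclude that, in this series, failing to span the end vertebrae is associated with substantially more reoperation, even after accounting for preoperative angle. The size is imprecise, from about twice the odds to far more, and eightfold odds does not mean eightfold risk. This supports considering end-vertebra coverage in planning, without proving that extending a fusion would prevent reoperation.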